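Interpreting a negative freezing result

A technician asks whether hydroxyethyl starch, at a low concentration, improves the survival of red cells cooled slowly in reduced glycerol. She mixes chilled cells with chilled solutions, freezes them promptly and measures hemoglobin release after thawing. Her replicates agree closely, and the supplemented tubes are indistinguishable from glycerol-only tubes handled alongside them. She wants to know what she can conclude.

Cold mixing can misrepresent certain small ice recrystallization inhibitors. The glucoside β-PMP-Glc, for example, can protect after 5–10 minutes at room temperature but do harm without that interval, perhaps because it must first enter cells or interact with their membranes. Hydroxyethyl starch, however, is a polymer that works from the surrounding solution and needs no time for entry. The ordinary reading therefore stands. She should report the difference from control with its uncertainty and conclude that the starch gave no detectable benefit at this concentration and cooling rate.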